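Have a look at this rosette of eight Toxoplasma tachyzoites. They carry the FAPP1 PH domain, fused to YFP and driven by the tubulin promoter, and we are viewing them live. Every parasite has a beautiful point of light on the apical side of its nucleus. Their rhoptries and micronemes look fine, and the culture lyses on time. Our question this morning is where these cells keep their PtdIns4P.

You probably want to say the Golgi. Yet a tight binder such as FAPP1 or P4M, expressed this strongly, can make its own spot. Dense granule cargo piles up in small vesicles, probably because the probe ties up lipid needed for maturation. That mechanism is an inference, and we don't know whether the cluster exaggerates a normal intermediate. Growth and those other organelles look fine either way.

So here is the experiment to remember: stain the cargo, GRA3, with and without the probe. Include a non-binding mutant too. Hide the probe channel and call the granules dispersed, clustered or absent, in at least 50 vacuoles per group in each of three replicates. Why the cargo? Because a mutant that cannot bind loses its spot whether the structure was native or induced.

To make your map, start with a weak binder, GOLPH3, and avoid tandem domains. Sort cells by total fluorescence and keep the range where granules look probe-free. Even GOLPH3 can misbehave at very high levels. Expect a stack beside the nucleus and small apical puncta.

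Next, co-stain TgSORTLR for the trans-Golgi. An induced spot follows GRA3 closely and TgSORTLR poorly. Keep imaging FAPP1 live, since fixation disperses it. Note the cell-cycle stage as well, because P4M moves to the Golgi early in division and leaves the cluster behind.

For confirmation, hold your settings constant and measure secreted GRA3. Subtract mean parasite nuclear intensity from mean vacuole membrane intensity, and multiply by membrane area. Divide that by the product of the whole vacuole's background-subtracted mean and its area. Expect the fraction to roughly halve. Electron microscopy should show vesicles near 150 nanometres, against the usual 250. If you want stable lines, add an auxin degron and clone with the probe suppressed.

Then report the pools you see with cargo undisturbed, leaving their relative sizes open.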